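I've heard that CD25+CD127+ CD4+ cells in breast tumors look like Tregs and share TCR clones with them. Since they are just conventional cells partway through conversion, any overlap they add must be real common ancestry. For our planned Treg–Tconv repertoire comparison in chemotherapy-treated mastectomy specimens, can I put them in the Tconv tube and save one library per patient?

Best answer: Keep the extra library. Conversion is one possible explanation, but these cells could also be established Tregs carrying some CD127, perhaps mixed with activated Tconv. In that case, your shortcut could score sharing among Tregs as Treg–Tconv sharing. Even if you are right about conversion, and the added overlap reflects common origin, pooling hides which cells carry it.

Sort CD25− Tconv, CD25+CD127− Tregs and CD25+CD127+ cells separately. On an aliquot, add FOXP3, CCR8 and CTLA4 to your stain and compare those gates within each tumor. Two peaks among the double-positives suggest a mixture. If they match Tregs, call them Treg-like, which says nothing definite about ancestry or suppression, as activated Tconv can express FOXP3 transiently.

Then calculate each patient's overlap twice, once against CD25− cells and once after merging the double-positive data into Tconv. A clear shift either way means your answer depends on the gate, although plenty of sharing may survive separation. Report the third population, and treat it as conventional only if it matches that tumor's CD25− cells.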